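To harvest more ammonia-oxidising archaea, growers feed them more ammonium and follow the nitrite that they release. Unless pyruvate is increased too, multiplication can halt while nitrite keeps rising, probably because pyruvate is spent destroying peroxide. The convenient indicator then promises cells that aren't there.

To identify dividing gut bacteria, researchers offer them EdU, which enters new DNA. Diluted faecal fluid yields virtually no labelled cells, probably because it is too poor for replication, but adding rich broth restores labelling. Each method can fail through underfeeding that nobody intended.

**Exercise**

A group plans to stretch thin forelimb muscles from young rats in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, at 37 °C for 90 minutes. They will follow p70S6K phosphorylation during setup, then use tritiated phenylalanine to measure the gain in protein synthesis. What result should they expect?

**Solution**

Production is being driven upward on a basic diet, and watched through a proxy. When a supporting nutrient is scarce, the product can stall although the proxy looks healthy. Phosphorylation resembles nitrite, incorporation resembles EdU labelling, and the buffer resembles the faecal fluid. The synthesis gain may therefore be underestimated or missed.

In mouse extensor digitorum longus, stretch in this buffer can trigger mTOR signalling without any measurable rise in synthesis, so phosphorylation cannot validate the medium. High-glucose DMEM supports both responses there. Whether rat muscle behaves alike must be checked, and there is no identified nutrient to scale up as with pyruvate. The group should pilot DMEM alongside the buffer, each renewed every 30 minutes and with its own resting controls, and choose by the stretch-induced increase in incorporation.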